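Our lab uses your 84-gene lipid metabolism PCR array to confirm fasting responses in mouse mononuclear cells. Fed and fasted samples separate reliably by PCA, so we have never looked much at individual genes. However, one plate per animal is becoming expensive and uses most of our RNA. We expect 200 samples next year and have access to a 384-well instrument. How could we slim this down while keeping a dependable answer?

Use your existing array data to build a panel of six responsive genes and two stable references.

- Choose well-expressed genes with large, consistent changes in either direction. Consider Srebf1, Insig1 and Scd1, which tend to fall with insulin after a 24-hour mouse fast, whereas the human markers Cpt1a, Slc25a20 and Plin2 may not rise. This varies between labs, so check your own data first.
- Average the chosen genes' normalised Cq values, reversing the sign for genes that rise with fasting. Fix a cutoff, then test it on batches excluded from gene selection.
- Run about 20 previously arrayed samples with the individual assays to confirm agreement and recalibrate the cutoff.

Duplicate 10 µL reactions, each with about 2 to 5 ng of RNA equivalent, fit 22 samples plus a pooled calibrator and no-template controls per 384-well plate. That is roughly ten plates for the year. If separation weakens, expand to twelve genes, and keep a few arrays for borderline samples.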